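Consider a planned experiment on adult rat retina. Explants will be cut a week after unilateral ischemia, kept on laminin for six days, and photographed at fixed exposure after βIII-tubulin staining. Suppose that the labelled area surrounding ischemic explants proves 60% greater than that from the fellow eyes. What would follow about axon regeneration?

The inference requires a cell label to stay exclusive when the tissue changes state. Often other populations turn out to share it, and their contribution is misassigned. A worm promoter used to target neurons, rab-3, can become active in the ageing gut, confusing which tissue controls lifespan.

Here the change is injury. More Müller cells and astrocytes migrate out after ischemia, and some express βIII-tubulin, so the increase could be partly or wholly glial. It establishes only more labelled area, reflecting axons, glia or both.

To decide, co-stain for the glial protein GFAP. Draw a line 200 µm from each explant's edge and count, blind, only the tubulin-positive, GFAP-negative axons crossing it. Claim greater regrowth in culture only if these counts exceed those from the fellow eyes.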